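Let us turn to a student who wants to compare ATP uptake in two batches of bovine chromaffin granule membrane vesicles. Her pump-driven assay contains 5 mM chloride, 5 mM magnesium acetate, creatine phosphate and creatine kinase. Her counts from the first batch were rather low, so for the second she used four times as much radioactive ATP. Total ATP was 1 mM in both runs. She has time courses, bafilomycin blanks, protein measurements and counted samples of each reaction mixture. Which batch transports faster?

When you hear that someone added more ATP to these vesicles, ask whether its concentration changed. The chloride level that gives the most uptake rises with ATP, so two runs at different ATP concentrations in one buffer can sit at different distances from their peaks. You would then have to titrate chloride for each.

But her total was 1 mM both times. She changed only the fraction of molecules carrying a label, which makes no difference to the transporter. Her chloride also stayed at a value suited to that much ATP. She can go ahead with the ordinary conversion from counts to rates.

First, she calculates the specific activity for each run. She divides the background-corrected counts in a sample of reaction mixture by the ATP in that sample. At 1 mM, each microlitre holds one nanomole. The samples and filters must be counted at the same efficiency, or corrected for any difference.

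Second, she subtracts the matching bafilomycin blank at every time point. Each run needs its own blanks, since extra label raises the pump-independent counts too.

Third, she divides the net counts by that run's counts per nanomole. This is the step that matters most. If she skips it, the second batch will look four times as active even if the batches are identical.

Fourth, she divides by the milligrams of vesicle protein applied to each filter, giving nanomoles per milligram.

Fifth, she plots those values against time and fits the early, straight part of each curve. The slopes are her uptake rates.

Finally, she takes the ratio of the two rates. To judge whether a difference exceeds ordinary variation between runs, she repeats the batches side by side and reports the mean ratio with its uncertainty. She can do all of this in the buffer she already has.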